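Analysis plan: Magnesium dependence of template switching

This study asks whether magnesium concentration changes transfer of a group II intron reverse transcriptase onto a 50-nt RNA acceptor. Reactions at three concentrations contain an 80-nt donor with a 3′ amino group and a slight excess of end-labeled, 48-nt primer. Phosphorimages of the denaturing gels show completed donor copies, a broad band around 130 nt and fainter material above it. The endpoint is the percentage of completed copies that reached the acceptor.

The usual calculation counts all longer cDNA as switched, which can overstate this endpoint. Even the 130-nt band may contain jumps into a second donor, which the amino group does not reliably prevent, or products of free primer initiating at a donor end.

We will therefore establish band composition at every concentration.

1. We will verify annealing on a native gel and run primer-plus-acceptor and no-acceptor lanes, inspecting both 130 and 160 nt.
2. We will quantify completed, unswitched cDNA, including non-templated additions (U), and each longer region (I), without length normalization.
3. Each region will be excised, amplified independently of acceptor sequence, and sequenced to about 100 independent reads.
4. Among all its reads, we will score the fraction beginning with a correctly primed, full donor copy (c) and the fraction that also reach acceptor (a), including after a second donor.
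5. The endpoint will be 100 × Σ(I × a) / [U + Σ(I × c)].

Because this estimator is unvalidated and library bias can shift it, we will check the inferred donor-derived signal for approximate agreement with the no-acceptor lanes.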